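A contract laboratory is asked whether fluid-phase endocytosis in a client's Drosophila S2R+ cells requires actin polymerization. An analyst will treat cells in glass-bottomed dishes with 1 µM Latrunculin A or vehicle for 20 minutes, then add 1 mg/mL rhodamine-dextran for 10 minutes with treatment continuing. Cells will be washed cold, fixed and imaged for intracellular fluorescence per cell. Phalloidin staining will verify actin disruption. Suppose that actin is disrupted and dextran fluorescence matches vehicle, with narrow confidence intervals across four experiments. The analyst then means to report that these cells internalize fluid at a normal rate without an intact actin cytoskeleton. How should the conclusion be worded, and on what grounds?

Fluorescence after ten minutes measures what entered minus what left, so its meaning depends on how quickly the labelled pool turns over. Early endosomes can return fluid to the medium within minutes. If the half-time for return were five minutes, control cells would retain only about 54% of what they took up during the pulse. With a slower half-time of twenty minutes, they would retain about 85%.

That matters because actin participates in endosomal sorting and recycling as well as entry. In the faster case, latrunculin could cut entry by nearly half, block return, and leave fluorescence unchanged. Such close cancellation would be a coincidence, but partial masking is quite plausible. Narrow intervals across four experiments establish that the retained amounts are similar without separating the two fluxes.

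Inadequate treatment is a weaker objection. A millilitre of medium holds a nanomole of drug, against roughly a tenth of that amount of actin in a million cells, so depletion is unlikely. Treatment continues through the pulse and phalloidin verifies disruption, although it cannot establish that every short filament has gone. Fluid uptake does not saturate a receptor, and the cells consume a negligible fraction of the dextran. Cold washing limits later loss and removes free tracer, while scoring intracellular signal limits the contribution of surface dye.

The result therefore argues well against a wholesale block of uptake. The overreach lies in the words "normal rate", and correcting them requires no further experiment.

Report: "Latrunculin A (1 µM) disrupted the actin cytoskeleton without detectably changing net intracellular dextran accumulation over ten minutes in S2R+ cells," giving the treated-to-vehicle ratio and confidence interval. I am fairly confident that substantial uptake persists. Do not claim a normal internalization rate, because reduced recycling could mask reduced entry, a risk this single time point neither demonstrates nor excludes.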